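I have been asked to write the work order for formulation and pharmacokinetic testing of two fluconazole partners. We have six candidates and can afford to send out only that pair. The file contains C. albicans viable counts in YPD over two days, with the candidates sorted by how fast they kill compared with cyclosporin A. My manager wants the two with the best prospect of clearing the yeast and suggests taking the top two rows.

What am I buying with those rows? They identify fast starters, whereas we need killing that lasts. A culture in fluconazole and cyclosporin can drop sharply and be proliferating by 72 h, while a partner that looked no better at first holds counts at the detection limit. Our file cannot reliably distinguish those outcomes. Support for this pattern is slim and its cause unknown, so I should test our six directly before spending the budget.

First I will check that our strain's fluconazole MIC climbs more than twofold between 24 and 72 h. If it does not, there may be little tolerance to abolish, and the comparison could be uninformative.

Next I will inoculate replicates at about 10⁵ CFU/ml, covering every combination, each drug alone and no drug. Cyclosporin stays as my early comparator, and I will add fluconazole with brefeldin A as the lasting one. Every flask gets sampled at 0, 24, 48 and 72 h, including those whose previous plates were empty. Washed cells go onto drug-free agar, with 100 µl neat to detect 10 CFU/ml and plenty of dilutions to catch recovery.

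The deciding number is log₁₀(CFU at the start) − log₁₀(CFU at 72 h), and I want at least three. Merely beating a regrown cyclosporin culture earns nothing. I will also tabulate first-day killing and rebound, which is the final log count minus the lowest log count, weighed against replicate spread.

If several candidates end below detection, I will call them equal and try lower doses or more plated volume. If the order is still shifting, I will run longer.

Finally, the leaders go into a three-day dose matrix. I will resuspend the wells, spot 2 µl on plain agar medium and look for recovery after 24–48 h, remembering that rare survivors can escape such spots. Then I can name two, noting that poor bioavailability could still defeat either in animals.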